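When two processes can produce one signal, losing either may barely show.

In yeast engineered to grow when two proteins bind, a kinase can promote binding by attaching phosphate. Disable its catalysis and growth may continue, probably because the kinase also holds the partners together physically. The phosphate then seems irrelevant.

Bacteria engineered to insert phosphoserine at a stop codon mislead similarly. In strains lacking the termination factor RF1, an ordinary amino acid fills in when insertion fails, so yield stays high. Neither growth nor yield reveals how it was achieved.

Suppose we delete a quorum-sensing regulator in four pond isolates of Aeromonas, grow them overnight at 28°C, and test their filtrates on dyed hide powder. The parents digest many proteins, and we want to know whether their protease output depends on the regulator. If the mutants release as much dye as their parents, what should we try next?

Released dye is another outcome with several possible sources, and whichever survives can conceal the loss of the rest. Here, enzymes outside the regulator's control might keep digesting hide, leading us to dismiss a gene that matters.

For Aeromonas this is only a suspicion. In Pseudomonas aeruginosa, however, hide powder can miss the protease loss of mutants lacking the regulator LasR, even when it works on a reference pair. Casein and elastin expose the loss, although the reason is untested.

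So change the substrate before deleting another gene. Match filtrates for harvest density, put 30 µL on 6 mm disks on skim milk agar, and test the same samples with Elastin-Congo Red. Use dilutions of each parent's filtrate to establish a usable range. If hide is concealing a loss, the mutants should now fall below their parents.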